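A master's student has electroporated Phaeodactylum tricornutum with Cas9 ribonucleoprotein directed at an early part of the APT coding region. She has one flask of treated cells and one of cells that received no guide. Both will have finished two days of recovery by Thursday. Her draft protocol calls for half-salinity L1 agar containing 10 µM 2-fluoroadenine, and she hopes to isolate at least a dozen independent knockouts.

**What should she change?**

She should add 5 µg/ml adenine to that agar, because it substantially increases knockout recovery while preserving selection.

**Why might she wrongly reject this advice?**

Adenine injures wild-type cells, and knockouts lack the enzyme that salvages it. Neither fact predicts how newly edited cells fare on the drug.

**The size of the benefit is poorly established, so how can she measure it?**

She can plate equal portions with and without adenine, then compare genotype-confirmed knockouts per cell plated. Her guide-free cells should form no colonies on either medium.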